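To watch rarely firing neurons, researchers fill them with a sensitive calcium indicator. In the mouse dentate gyrus, heavy expression of a slow one makes those neurons more excitable, so even the control animals are no longer normal.

To mark where endothelial cells secrete, researchers add antibody against the cargo. It also traps that cargo, and an actin drug that otherwise does little now makes granules fuse together. Both labels take part in the events they report.

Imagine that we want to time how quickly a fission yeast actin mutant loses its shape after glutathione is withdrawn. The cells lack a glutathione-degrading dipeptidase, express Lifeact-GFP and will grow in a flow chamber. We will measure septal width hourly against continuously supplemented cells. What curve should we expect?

We are removing one influence while leaving a probe on the same machinery, and a probe can sustain effects of its own. Our indicator, or antibody, is Lifeact. Limited evidence shows that it can partly correct mutant shape, so the curve may stay nearly flat. We might then claim that rescue is permanent, or never happened.

Before interpreting that curve, run tagged and untagged cells side by side, including wild type and never-supplemented mutants, and measure calcofluor-stained samples. Retain the deletion, which can reveal an effect of intact glutathione otherwise lost to breakdown. If Lifeact narrows the never-supplemented mutant or changes its response, take your timing from untagged cells and use phalloidin to see their actin.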